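One setting applied to unlike materials favours whichever is most at home in it. Pectate lyases, for instance, are enzymes ranked by how well they soften leaves. Some need acid and others alkali, so a common buffer scrambles their order, and each should be tested at its own optimum.

Mapping accessible DNA by enzymatic tagging shows that preferences can even be opposed. Raising the reaction from 37 °C to 55 °C strengthens promoter signal in fixed nuclei and weakens it in unfixed nuclei, possibly because only the former have protective crosslinks.

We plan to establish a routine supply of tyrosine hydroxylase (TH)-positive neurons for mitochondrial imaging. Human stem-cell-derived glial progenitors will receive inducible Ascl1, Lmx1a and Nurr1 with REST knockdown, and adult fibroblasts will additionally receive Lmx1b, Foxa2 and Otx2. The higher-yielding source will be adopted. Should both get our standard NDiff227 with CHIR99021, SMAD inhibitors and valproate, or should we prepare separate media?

Using one medium would again expose different materials to a single condition, so the ranking would partly reflect their fit to it. CHIR99021 resembles the extra heat, helping fibroblasts while hindering glia. The standard recipe cuts glial TH efficiency roughly twelvefold, and could make us reject a good source. Since we are free to use either medium in routine work, compare each source under its own favourable conditions.

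1. Maintain doxycycline throughout, using 2 µg/mL for the glia from the day after transduction.
2. On day 3, move the glia into B27/Neurobasal with growth factors, omitting CHIR99021, SMAD inhibitors and valproate.
3. Give fibroblasts 1:1 DMEM/F12:Neurobasal with N2 and growth factors, retaining CHIR99021 and SMAD inhibitors but omitting valproate.
4. Count TH cells per well across independent batches, and record each source's yield together with its medium.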